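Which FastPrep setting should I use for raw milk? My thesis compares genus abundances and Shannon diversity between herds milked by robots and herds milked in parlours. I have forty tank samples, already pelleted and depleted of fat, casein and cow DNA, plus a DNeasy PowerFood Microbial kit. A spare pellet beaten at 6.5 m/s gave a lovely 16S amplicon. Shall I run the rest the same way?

Best answer: Add enzymes first, and then choose the speed. Without predigestion, even fierce beating generally returns relatively less Staphylococcus and Streptococcus and a lower Shannon index, probably because some walls withstand the beads. The amplicon looks lovely either way, so your gel will not warn you.

Here is what to do with each pellet.

1. Add 450 µL Solution MBL, 100 U mutanolysin and lysozyme, and resuspend. The lysozyme dose is unclear as published, but 25 µg/mL final is a sensible interpretation. Write it down and stick to it.
2. Mix for half an hour at 37 °C and 350 rpm.
3. Pipette in 10 µL proteinase K from a 12.5 mg/mL stock and mix for half an hour at 55 °C and 350 rpm. Neither digestion needs a full hour.
4. Hold at 70 °C for 10 minutes, move to a PowerBead tube and beat.
5. Purify on the kit's column. For elution, leave 35 µL PCR-grade water on it for one minute, then centrifuge for one minute at 13,000 × g.
6. Run only as many first-round PCR cycles as your weakest samples reliably need, since surplus cycles reduce apparent diversity.

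As for speed, top power is no guarantee of a correct profile. Put a whole-cell mock with streptococci, staphylococci, Gram-negatives and Corynebacterium through these steps. Give some tubes 10 seconds at 4 m/s and others six 30-second rounds at 6.5 m/s, with one minute of icing after round three. The winner is whichever comes closest to what went in. Watch Corynebacterium, which mild treatment can under-recover.

Reports from different groups conflict, and a more even profile is not proof of a truer one. Check by extracting several portions of one tank sample with enzymes and several without. Unless genus proportions, generalized UniFrac distances and effective Shannon diversity show only replicate-sized differences, keep the enzymes.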